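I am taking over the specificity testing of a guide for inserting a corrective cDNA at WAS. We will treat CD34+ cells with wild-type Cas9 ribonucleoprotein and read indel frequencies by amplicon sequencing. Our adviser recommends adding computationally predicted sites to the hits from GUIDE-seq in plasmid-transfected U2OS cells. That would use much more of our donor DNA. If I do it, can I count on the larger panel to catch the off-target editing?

I can count on it to reduce misses, but not to eliminate them, and that is worth the DNA. With an IL2RG guide in this same cell type, predicted sites reveal indels below 1% even though all the U2OS hits read as background. The smaller panel gives the wrong verdict on that guide. How often this happens with other guides is unknown, so I need the measurement for ours.

First I'll build the list. I'll run COSMID across the genome with a ceiling of three mismatches in the PAM-proximal 19 bases, then join its output to the GUIDE-seq hits. There will probably be dozens of candidates. Dropping those that are quiet in U2OS would defeat the purpose, and clean results at the best-scoring few would tell me nothing about the others, so they all stay.

Next come the cells. I'll edit CD34+ cells in replicate with the dose, template and culture conditions intended for treatment, reserving some from the same donor for mock treatment. Every amplicon gets deep-sequenced in every sample, with enough input DNA and reads to see well under 1%.

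Then I'll calculate the share of reads with indels at each site. The mock supplies that site's background, and a reproducible excess over it counts as editing.

If I find any, I'll swap in high-fidelity Cas9 and run the entire panel again. I'll also measure viability, WAS indels and cDNA integration, because the evidence that this enzyme preserves performance with the IL2RG guide rests on very little replication.

For a negative panel, my wording will be that no indels were detectable at the sites sequenced, followed by the nuclease and the limit of detection. I'm accepting the advice and requesting enough cells for the full panel.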